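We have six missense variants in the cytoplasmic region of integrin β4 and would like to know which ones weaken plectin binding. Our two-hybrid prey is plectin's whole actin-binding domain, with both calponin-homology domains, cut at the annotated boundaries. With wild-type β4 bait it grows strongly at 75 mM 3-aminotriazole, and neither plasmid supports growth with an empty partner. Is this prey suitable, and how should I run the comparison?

Yes, keep it. Tandem calponin-homology preys need redesign when a plausible partner gives little or no signal and a retained element might be hiding the site, as the first helix of the second domain can in β-spectrins. Your intact prey already gives strong, partner-dependent growth under stringent selection. Its site is available, and cutting into the fold would only risk damaging it.

1. Introduce each variant into the same bait backbone, keeping the fragment ends identical.
2. Cotransform each with the plectin prey, and separately with empty prey vector. Take at least three independent transformants.
3. Spot equal cell densities on 0, 1, 2, 5, 10, 25, 50, 75 and 100 mM 3-aminotriazole, with wild type on every plate. Include a histidine-containing plate as a growth control.
4. Score the highest concentration tolerated after a fixed incubation.
5. Blot the baits, since an unstable variant can mimic a binding defect.

Report the variants in rank order, without converting tolerance into affinity. Follow up the impaired, normally expressed ones by examining plectin recruitment in keratinocytes.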